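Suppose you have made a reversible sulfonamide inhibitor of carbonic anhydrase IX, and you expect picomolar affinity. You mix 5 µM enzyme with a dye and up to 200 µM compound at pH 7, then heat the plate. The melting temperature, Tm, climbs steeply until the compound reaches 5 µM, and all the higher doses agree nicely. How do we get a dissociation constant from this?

That agreement should bother you. At equilibrium, Tm would keep climbing beyond saturation, so fitting those flat doses makes binding look roughly tenfold weaker or more. Slow dissociation may be responsible, though that is untested. Measure active enzyme carefully, then force a ligand-depletion model through two points: the ligand-free Tm and the first saturated point, at 1:1. Because this remedy has little validation, repeat at pH 5, where binding weakens. Convert each Kd to an intrinsic value by dividing by (1 + 10^(pKa,sulfonamide − pH))(1 + 10^(pH − pKa,zinc-water)). Agreement within twofold supports your answer.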